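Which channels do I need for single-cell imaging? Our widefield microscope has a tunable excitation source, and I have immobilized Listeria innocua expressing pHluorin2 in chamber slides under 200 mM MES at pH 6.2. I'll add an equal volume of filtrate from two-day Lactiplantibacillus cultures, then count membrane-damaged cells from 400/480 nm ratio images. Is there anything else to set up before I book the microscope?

Best answer: Add a 440 nm excitation channel, and bring your filtrates to pH 6.2 with NaOH beforehand. Their acid and lactate can leave pHluorin2 dim and peakless even in that much MES, so damaged cells might look intact, or the reverse.

Collect emission near 520 nm, correcting for background and illumination differences. Accept ratios, including normal ones, only where the 440 nm intensity lies below the mean of the other two. Otherwise, check the pH and redo the chamber. Evidence for this artifact is limited, so compare raw and neutralized filtrate on your microscope.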